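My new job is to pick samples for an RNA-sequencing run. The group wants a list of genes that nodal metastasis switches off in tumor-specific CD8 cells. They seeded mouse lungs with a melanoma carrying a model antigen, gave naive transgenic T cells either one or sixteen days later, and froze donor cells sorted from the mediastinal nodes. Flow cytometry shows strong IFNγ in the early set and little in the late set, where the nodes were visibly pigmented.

A quick early-versus-late gene list would blame metastasis for changes that may happen without it. The early cells met antigen just after injection, when dying tumor cells probably stimulate antigen-presenting cells. That makes them a positive control and a misleading baseline. Within about a week, I should expect small nodules to trigger T cells in clean nodes while producing few effectors. Those are the samples I lack, so I need another experiment.

1. Above all, I will add a transfer around day 7 alongside days 1 and 16, plus recipients without tumor. Every group gets the same interval from transfer to harvest.

2. I will include a stable, noninvasive line bearing the same antigen, since our aggressive line could reach the node during the assay.

3. I will test nodes on transfer and harvest days by qPCR for a tumor transcript, normalized to a housekeeping gene. Unchallenged nodes set the cutoff, and spikes of 1 to 1,000 tumor cells give the sensitivity, ideally about ten per million. Culture outgrowth will confirm the calls.

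4. I will stain CD69 at 24 hours, before it fades. Parallel mice will provide intracellular IFNγ at five days, after five hours with peptide.

5. I will read the two together. Low IFNγ with baseline CD69 suggests the antigen went unseen, whereas low IFNγ with normal CD69 suggests unfinished differentiation. Dye dilution will confirm division, and IL-4, IL-5, IL-9, IL-10 and IL-17 will test for another fate.

If IFNγ is already poor in clean nodes, invasion is unnecessary for that defect. The more useful sequencing contrast is then established tumors with and without nodal spread, matched for tumor age where possible.

Other labs report mixed results, and this expectation rests on a narrow set of models, so I will look at our own flow data before ordering libraries.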